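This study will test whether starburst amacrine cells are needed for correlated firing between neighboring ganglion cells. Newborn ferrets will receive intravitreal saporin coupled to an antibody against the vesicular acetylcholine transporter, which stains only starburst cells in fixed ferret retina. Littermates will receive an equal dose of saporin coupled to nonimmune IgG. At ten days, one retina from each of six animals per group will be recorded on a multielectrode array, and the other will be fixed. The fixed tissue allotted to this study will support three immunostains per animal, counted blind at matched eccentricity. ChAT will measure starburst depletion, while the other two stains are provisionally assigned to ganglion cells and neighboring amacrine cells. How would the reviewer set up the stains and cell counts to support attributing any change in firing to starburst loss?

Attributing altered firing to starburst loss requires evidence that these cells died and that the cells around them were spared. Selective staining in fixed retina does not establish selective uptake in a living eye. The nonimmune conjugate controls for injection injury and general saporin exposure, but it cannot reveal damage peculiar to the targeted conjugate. Where that damage falls cannot be predicted from the facts given, and had to be found experimentally. In newborn ferrets, horizontal cells may be lost as heavily as starburst cells, even though the antibody does not stain them and most ganglion cells remain. Why this happens, and how consistently, is unsettled. It is nevertheless enough reason to give the amacrine stain to a marker that reveals them.

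The recommended set is ChAT for starburst cells, calretinin for horizontal cells and Brn3a for ganglion cells, applied to vertical sections through the full retinal depth. Calretinin also labels some inner retinal cells, so horizontal cells need their own tally along the outer border of the inner nuclear layer. Each class should be expressed as cells per millimeter for each animal, and its percentage loss compared with that of the target. A nonsignificant difference should not be read as sparing unless its interval excludes a substantial loss.

Any change in firing can reasonably be credited to starburst cells if they alone are markedly depleted. Otherwise it should be reported as the effect of a broader retinal lesion.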